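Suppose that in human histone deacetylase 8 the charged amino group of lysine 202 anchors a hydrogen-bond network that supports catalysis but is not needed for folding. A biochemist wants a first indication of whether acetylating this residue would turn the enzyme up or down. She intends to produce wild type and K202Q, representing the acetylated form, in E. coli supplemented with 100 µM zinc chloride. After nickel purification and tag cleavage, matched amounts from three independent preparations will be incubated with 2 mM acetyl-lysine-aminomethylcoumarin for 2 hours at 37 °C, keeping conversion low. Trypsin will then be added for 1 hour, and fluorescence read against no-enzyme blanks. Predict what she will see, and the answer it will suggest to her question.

I'll start with what the substitution removes. Glutamine lacks lysine's positive charge, as does acetyl-lysine, so both should disrupt a network anchored by that charged amino group. Glutamine is shorter and an imperfect mimic, but it captures the change that matters here. Since folding doesn't depend on the network, I expect soluble protein with impaired catalysis.

Could the assay hide that difference? Small acetyl-lysine coumarin substrates are poor ones for HDAC8. If I take roughly 1 µM enzyme turning over once every few minutes, two hours gives a few tens of micromolar product, or one to two percent of the 2 mM supplied. Substrate doesn't run out, and micromolar coumarin is easily measured. A tenfold slower mutant would give a few micromolar, possibly approaching the blank, which would limit the precision of the ratio without changing its direction.

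Next I wonder about the developer. With the usual alpha-amino-blocked substrate and ample trypsin, cleavage of the deacetylated product should finish within the hour. HDAC8 might keep working until it is digested, but that adds at most half again to the reaction time, which is small beside a severalfold loss of activity.

Zinc also gives me pause, because excess inhibits HDAC8. However, the 100 µM is in the growth medium, and purification removes free metal. Occupancy could vary between preparations, but lysine 202 isn't a zinc ligand, and I see little reason to expect a large, consistent bias.

I expect wild type to give clear fluorescence above the blanks and K202Q to give substantially less in all three preparations, probably severalfold less and possibly near background. That will suggest that acetylation at K202 turns HDAC8 down. It is a reasonable first indication, although the exact extent of inhibition would need genuinely acetylated protein.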